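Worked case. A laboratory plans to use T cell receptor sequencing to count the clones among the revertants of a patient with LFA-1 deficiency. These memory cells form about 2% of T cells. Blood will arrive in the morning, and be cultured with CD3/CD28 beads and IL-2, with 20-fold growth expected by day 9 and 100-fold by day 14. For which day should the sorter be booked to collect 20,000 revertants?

The schedule treats waiting as a way to obtain more of a rare cell. Waiting helps only if that cell reproduces. Otherwise its numbers stay level or decline, while the crowd that must be searched keeps growing.

In this disease, judging from a few patients, deficient T cells proliferate normally but memory revertants do not, for reasons still unproven. At the outset, 20,000 revertants lie among a million T cells. Even if all survive, they will be about 0.1% of the culture on day 9 and 0.02% on day 14. A late sort must search up to a hundred million cells, and background events may outnumber true positives. Receptors from deficient cells would then be credited to revertants, inflating the clone count.

The sorter should be booked for the day the blood arrives. Stain several million uncultured T cells to allow for losses, including memory, CD4, CD8 and γδ markers so that the right receptor chains are sequenced. Sort positive and negative cells directly into lysis buffer. If the yield falls short, arrange another draw, because even purified revertants cannot be relied on to expand.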